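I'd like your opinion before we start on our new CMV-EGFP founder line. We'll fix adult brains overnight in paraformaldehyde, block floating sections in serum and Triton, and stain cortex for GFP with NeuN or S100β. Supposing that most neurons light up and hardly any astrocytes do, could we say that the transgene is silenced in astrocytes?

Not from that alone. You would be letting a good signal in one place vouch for a blank in another. An antibody needs an exposed site, and the same protein can be detectable in one setting and hidden in the next. Huntingtin aggregates can look empty with one antibody yet solid with another, probably because the first one's site is less accessible in the core, for reasons still unknown.

Your blank astrocytes could be just as deceptive. In aldehyde-fixed brain they can express GFP and still stain poorly beside brilliant neurons, probably because fixation conceals the sites. You might then blame the transgene for a failure of detection.

Give alternate sections 15 minutes at 80°C in 0.1 M Tris (pH 8.0) containing 50 mM glycine, before the block. Detergent is no assured substitute. Carry the unheated neighbours alongside, with non-transgenic tissue in both groups, and keep the confocal settings fixed. Then count the GFP-positive fraction of S100β cells. If it climbs with heating while the controls remain blank, those extra astrocytes were expressing all along, and you should heat routinely.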